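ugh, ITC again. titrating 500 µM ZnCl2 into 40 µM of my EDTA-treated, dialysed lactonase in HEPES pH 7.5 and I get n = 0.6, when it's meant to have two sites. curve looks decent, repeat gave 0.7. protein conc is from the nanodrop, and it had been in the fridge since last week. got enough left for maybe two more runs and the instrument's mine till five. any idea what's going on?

My bet is that the sites are still partly filled, since EDTA often strips these enzymes incompletely. Before using another run, check these in order:

1. Assay a little with and without zinc, against untreated enzyme. Substantial activity without zinc means leftover metal. That needs stripping again with 1 to 2 mM phenanthroline and dialysis into Chelex-treated buffer, so save your protein.
2. Poor recovery with zinc suggests the apoprotein has deteriorated in the fridge and needs making fresh.
3. Spin it and remeasure A280 using the sequence's extinction coefficient, though concentration alone rarely explains a threefold gap.

If those pass, titrate your zinc into 40 µM EDTA, expecting n near 1. Then run once with 1 mM zinc in matched buffer, since your current ratio could miss a weaker second site. Keep some protein for ICP-MS.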